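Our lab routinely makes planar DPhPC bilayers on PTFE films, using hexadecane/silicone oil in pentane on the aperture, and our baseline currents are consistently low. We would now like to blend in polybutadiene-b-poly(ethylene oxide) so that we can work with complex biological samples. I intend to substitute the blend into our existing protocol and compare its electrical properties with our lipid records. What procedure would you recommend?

Make one more substitution and leave out the silicone oil. Your good baselines show that it suits DPhPC, but the hybrid reportedly leaks with that mixture. Hexadecane by itself suits both.

1. Begin with a chamber and film carrying no silicone, since oil persists through repeated membrane formation.
2. Dab the aperture with 4% v/v hexadecane in pentane and allow two minutes of drying. Make new lipid controls likewise.
3. Layer the 1:1 blend, at 5 mg/mL in pentane, onto the buffer. Cycle the level down and up past the aperture, then wait five to ten minutes.
4. Rule out an oil plug by capacitance. Without pores, G = [I(V) − I(0)]/V should be under roughly 0.1 nS.
5. Once pores are inserted, remeasure their conductance.

This advice has narrow, qualitative support, covering one short copolymer, apertures near 100 µm and 150 mM NaCl. If your system differs or leaks, try both compositions with both oils, several times each. Leakage restricted to the hybrid with silicone identifies a mismatch.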